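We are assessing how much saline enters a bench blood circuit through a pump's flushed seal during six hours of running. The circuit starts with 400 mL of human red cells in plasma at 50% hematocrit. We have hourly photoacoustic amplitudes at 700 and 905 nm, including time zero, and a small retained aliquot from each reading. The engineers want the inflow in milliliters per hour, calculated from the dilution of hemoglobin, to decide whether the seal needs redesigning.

Inflow will be calculated from chemically assayed total hemoglobin, C, in the uncentrifuged aliquots. Added volume is 400·(C0/C − 1) mL, and its slope against time gives the rate.

Amplitudes cannot supply C, because pumping may rupture cells. In concentrated blood, near-infrared apparent hemoglobin falls about 1% per percent lysed, even though the released hemoglobin remains. Lysing a tenth of the cells could thus mimic over 40 mL of inflow.

The amplitudes will instead be used to estimate damage. After normalizing for fluence and gain, we will solve Pi = εHb(λi)·a + εHbO2(λi)·b at both wavelengths, using tabulated extinction coefficients, and take T = a + b. With zero denoting baseline, the lysed fraction is approximately 1 − T/T0 if C is stable. If C falls, we will first multiply T by C0/C.

Since the formula overestimates heavier lysis, we will correct it against mixtures of the donor's intact blood and clarified lysate. Supporting evidence is limited, so appreciable dilution will require new standards, and supernatant hemoglobin will serve as a cross-check.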